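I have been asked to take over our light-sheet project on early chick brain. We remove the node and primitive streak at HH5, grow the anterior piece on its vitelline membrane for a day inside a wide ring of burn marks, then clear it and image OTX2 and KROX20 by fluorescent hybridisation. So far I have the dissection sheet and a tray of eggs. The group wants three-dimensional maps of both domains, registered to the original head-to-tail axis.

Better optics will only record wherever the tissue ends up, so I should start with the culture. Our dissection leaves a slot down the neural plate. With that much room, the halves can fold separately, grow forwards, collide and push backwards into the gap. I would often be mapping an inside-out brain, with OTX2 patches behind KROX20 through movement alone.

On filter-paper cultures, I will clear away yolk and saline, then nudge the sides into contact with an eyelash knife. Next I will burn small spots in the membrane with a soldering iron at about 250°C, all the way round and close to the explant. Extraembryonic tissue spreads, so our wide ring is too generous. I will recheck contact, note the orientation and incubate for about 24 hours.

The evidence for this is example movies and stains, and the two measures were tried together, so I will use both and pilot the burn distance. One channel goes to CHORDIN, to separate explants with node tissue. Before registering any volume, I will check that its midline healed.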